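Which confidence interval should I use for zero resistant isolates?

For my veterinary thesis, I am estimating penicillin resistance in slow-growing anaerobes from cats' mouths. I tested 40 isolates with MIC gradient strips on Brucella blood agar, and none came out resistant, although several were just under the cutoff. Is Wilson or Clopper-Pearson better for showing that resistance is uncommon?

Either gives an upper 95% limit near 9%, but that limit describes how often a strip would read resistant. Penicillin strips tend to run low in fastidious anaerobes, and no interval repairs that. Your near-cutoff isolates could belong on the other side.

Retest all 40 by agar dilution, since choosing only the borderline ones would leave the rest unverified. Make a twofold penicillin series covering the cutoff in Brucella agar with hemin, vitamin K and 5% sheep blood. Apply about 100,000 colony-forming units per spot, with reference strains, and incubate anaerobically for 48 hours. Go longer only if the drug-free plates grow poorly. Keep the same cutoff, and calculate your interval from these results.

Strips may overlook something like half of resistant isolates, but the evidence is limited and your species may behave differently. The paired readings will help you judge.

If you cannot run agar dilution, nitrocefin testing for beta-lactamase is a reasonable cross-check, although a negative does not exclude resistance. Your thesis should then say that the results are unconfirmed and true resistance may be substantially higher.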